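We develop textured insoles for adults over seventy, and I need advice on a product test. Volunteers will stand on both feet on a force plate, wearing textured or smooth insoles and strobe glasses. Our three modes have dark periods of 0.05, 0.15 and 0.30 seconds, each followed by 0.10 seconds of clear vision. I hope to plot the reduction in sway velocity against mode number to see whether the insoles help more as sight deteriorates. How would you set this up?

First establish whether your modes get progressively harder. The fraction of time blocked is dark / (clear + dark), giving 33%, 60% and 75%. However, frequency is 1 / (clear + dark), which drops from 6.7 to 4 to 2.5 Hz. A trend against mode number would mix lost vision with slower flicker.

In healthy young adults on one leg, sway tends to plateau by roughly 50% occlusion. You cannot assume that for older people on two feet, or for your mildest mode. Pilot all three in smooth insoles alongside eyes-open and eyes-closed stance, with a spotter present.

For the main test, counterbalance modes and insoles, and prespecify total sway velocity. Calculate 100 × (condition − baseline) / baseline using each insole's eyes-open trial. Treat mode as a category, and test the insole-by-mode interaction without assuming a direction before pooling. Inspect raw velocities, order effects and repeated attempts too.

If your claim must concern progressively poorer sight, use steady dimming or vary the dark fraction at one frequency. Otherwise, a flat benefit curve might only mean that your modes were equally difficult.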